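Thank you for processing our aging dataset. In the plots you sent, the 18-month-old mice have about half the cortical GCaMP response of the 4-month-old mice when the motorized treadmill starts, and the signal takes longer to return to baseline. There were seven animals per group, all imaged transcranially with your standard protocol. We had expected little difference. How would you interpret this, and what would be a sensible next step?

I would first suspect that the older mice respond differently to the treadmill, since slower, more prolonged adjustment could give a smaller, longer signal. Vascular aging is another strong candidate: through the skull, hemodynamics at running onset can produce a fast rise and slow decline that may survive 405 nm correction. Skull opacity and GCaMP expression could also contribute. Altered neuronal calcium handling is plausible, but these plots alone cannot establish it.

Start with the existing data. Compare trials matched for gait and pre-start activity, using video if available, then check raw brightness and any reference channel, treating each mouse as one sample. Also scale the traces to their peaks, because simple attenuation would not explain slower recovery.

If the difference persists, image GFP-only mice at both ages under the same protocol, and call it neural only if it clearly exceeds any difference in them. Also test a passive stimulus, such as a whisker puff, in both groups. Similar responses would point to something treadmill-specific, while a shared deficit would justify two-photon imaging or electrophysiology.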